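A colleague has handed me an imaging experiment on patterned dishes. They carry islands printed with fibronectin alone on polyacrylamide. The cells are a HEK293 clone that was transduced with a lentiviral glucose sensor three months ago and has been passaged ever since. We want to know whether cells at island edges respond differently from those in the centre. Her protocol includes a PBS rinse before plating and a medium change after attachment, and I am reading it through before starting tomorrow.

These islands carry no vector, and every cell already has the same integrated sensor. Rinsing becomes a concern when different lentiviral vectors have been dried onto neighbouring islands. There, a wash around seeding may move vector, or cells that have just picked it up, to the wrong position, so I would seed unrinsed and keep the same medium. Here, a cell that moves to another island brings the construct that is already there. I can follow her protocol as written.

1. I will rinse the patterned surface with sterile PBS to remove unbound fibronectin, keeping the pipette tip clear of the gel.
2. I will prepare a single-cell suspension in complete medium, count it and plate it evenly at her usual density. Clumps would make edge and centre cells hard to tell apart.
3. I will let the cells attach, checking under the microscope that they stay in place when the liquid moves slightly.
4. I will remove the floating cells and add warm medium down the wall of the dish. HEK293 cells lift easily, so I will pipette slowly.
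5. I will check that the islands are still occupied and incubate at 37 °C and 5% CO₂ until they are covered by a single layer of cells.
6. I will change to imaging buffer, record a baseline and apply the glucose step, making sure to image before the cells pile into mounds.
7. I will subtract background, normalise each cell to its own baseline and calculate the difference between mean edge and centre responses within each island. I will then summarise those differences by dish and repeat on separate plating days.

If the medium change strips cells from the islands, I will allow longer for attachment next time. Both washes stay in the protocol.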